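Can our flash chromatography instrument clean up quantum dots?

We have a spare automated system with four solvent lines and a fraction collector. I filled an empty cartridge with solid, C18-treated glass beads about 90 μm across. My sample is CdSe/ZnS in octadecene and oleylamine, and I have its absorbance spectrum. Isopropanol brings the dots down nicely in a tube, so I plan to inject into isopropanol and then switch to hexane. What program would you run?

The isopropanol at injection is what catches my eye. It dissolves the oil, and on solid beads the oil is what keeps dots in place. Bare precipitate does not attach on its own. Ethanol has this weakness, and isopropanol probably shares it. Inject into methanol, which leaves the crude as a second liquid phase that wets the C18 surface.

I cannot vouch for your instrument, so try crude, beads and methanol in a vial first. Under a UV lamp you want glowing beads, with no loose flocs or floating droplets.

Next, run a dye through the cartridge and tubing. The volume that delivers 99.5% of the peak area is your VE. Equilibrate in methanol and introduce about 2 mL of crude per 24 mL of cartridge alongside methanol, at no more than 10 mL/min. Program steps of 2 VE methanol, 0.5 VE ethanol, and then hexane for collection. Keep that order, since ethanol cleans more efficiently but eats into the film.

If dots leak during injection, recheck wetting and inject less. If they leak in ethanol, trim that step.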